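A threshold suited to conspicuous cases silently removes faint, real ones.

In functional MRI, EEG equipment can darken part of the image. Software that masks out dim voxels then discards real cortex, and the untested region looks inactive on the final map.

In metabolite mass spectrometry, a default intensity filter can keep a compound's main ion but drop the weaker companions needed to infer its mass. Detection looks healthy while assignment fails. In both cases, later analysis never sees the rejects.

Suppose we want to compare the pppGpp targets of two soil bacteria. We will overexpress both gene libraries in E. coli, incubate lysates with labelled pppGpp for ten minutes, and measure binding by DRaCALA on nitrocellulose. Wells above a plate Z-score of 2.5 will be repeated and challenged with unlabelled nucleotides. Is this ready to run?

Here too, one cutoff controls all further examination. Selective binders can be our dim cortex or weak ions, probably because GTP-binding proteins in the lysates capture probe and broaden the scores. A target shared by both species could then seem unique to one.

So change the plan. The imaging and ion filters can be revised on stored data, but our remedy needs lysate. Screen both entire libraries with and without 100 µM unlabelled GTP before spending any on repeats. GTP can reveal selective binders, though how many is unknown. It also hides proteins that bind both nucleotides, so score the conditions separately and keep wells above 2.5 in either.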